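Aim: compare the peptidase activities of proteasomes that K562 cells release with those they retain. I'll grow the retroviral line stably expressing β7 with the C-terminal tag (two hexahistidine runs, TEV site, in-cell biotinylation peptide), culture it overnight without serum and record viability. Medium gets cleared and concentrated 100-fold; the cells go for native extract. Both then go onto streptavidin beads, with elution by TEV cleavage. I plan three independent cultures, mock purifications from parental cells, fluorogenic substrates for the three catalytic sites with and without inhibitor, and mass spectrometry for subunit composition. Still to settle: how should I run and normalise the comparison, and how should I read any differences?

The tag could conceivably hinder release, but it is small beside the roughly 700 kDa core and is present in both pools. Lower release would mainly reduce yield. Distorting activity per particle would require selective retention of one proteasome subtype, which seems unlikely.

Unequal handling matters more. Released particles spend hours in warm medium without added ATP and are then concentrated, which can remove 19S caps and lower peptide hydrolysis severalfold. Carrying some cellular proteasome through the same incubation and concentration would measure this effect. Leakage also deserves a check, since a few percent of lysed cells could supply much of a small extracellular pool. LDH in the medium would complement the viability count.

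The comparison should use paired cultures, identical ATP- and magnesium-containing buffers, and initial rates with inhibitor-resistant signal subtracted and mocks confirming low background. Rates should be normalised to 20S core content, measured by quantitative alpha-subunit blotting, because total protein includes TEV protease and variable regulators. A similar shift at all three sites suggests altered gating or capping, especially if gate opening with about 0.02% SDS narrows the chymotrypsin-like difference. Changed ratios between sites suggest different catalytic subunits or regulators, which mass spectrometry can assess. Differences exceeding the handling control can be attributed to the released population.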